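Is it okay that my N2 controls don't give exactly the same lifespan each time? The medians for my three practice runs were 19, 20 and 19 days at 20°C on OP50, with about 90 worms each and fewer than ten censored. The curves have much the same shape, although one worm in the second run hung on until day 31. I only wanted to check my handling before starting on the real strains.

Yes, that's completely normal, and medians of 19, 20 and 19 days are very consistent. They are in the usual range for N2 at 20°C on OP50, and a one-day difference is expected from sampling alone with 90 worms. Similar curves and so little censoring suggest that your handling is good. The worm that reached day 31 is an ordinary part of the tail, so keep it in the data.

Go ahead with the real strains, using the same routine. Run N2 alongside them every time and compare within each run, since the baseline can drift by a few days over the months. Your 90 or so worms per strain, spread over three or more plates and repeated in three independent runs, is a sound design. If you can, have someone code the plates so that you score them blind.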